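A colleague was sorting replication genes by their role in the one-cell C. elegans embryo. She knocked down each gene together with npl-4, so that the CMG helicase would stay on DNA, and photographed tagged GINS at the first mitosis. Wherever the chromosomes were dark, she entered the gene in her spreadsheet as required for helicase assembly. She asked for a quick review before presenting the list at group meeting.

Those entries are premature, because removing a helicase activator can also leave mitotic chromosomes without CMG. She should repeat the knockdowns without npl-4 RNAi, filming tagged GINS and histone in the female pronucleus from the end of meiosis II. Either defect keeps these chromosomes condensed for longer than in untreated embryos, so bound protein stands out against the nucleoplasm. If GINS is missing from them despite normal licensing and nuclear GINS levels, she can infer failed assembly. If it lingers there, she should suspect failed activation and confirm that CDC-45 is present too.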